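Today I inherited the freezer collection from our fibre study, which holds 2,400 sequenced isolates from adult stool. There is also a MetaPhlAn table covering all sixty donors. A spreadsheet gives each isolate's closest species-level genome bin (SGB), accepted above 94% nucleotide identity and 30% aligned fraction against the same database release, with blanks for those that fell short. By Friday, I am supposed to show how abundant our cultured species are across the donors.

First I must ask MetaPhlAn what it calls genomes from every bin in that spreadsheet. It works from markers, so it may file a whole bin's isolates somewhere other than their closest genome match. High identity does not rule that out, and a direct lookup would give them all zeros or another bin's numbers.

I will draw four genomes at random per bin and add all the blanks. Four is an untested starting point, which I can check by sampling more. Each genome gets its own ART simulation at tenfold coverage and our stool read length, followed by profiling with the original version, database and settings.

Then I will compare labels bin by bin. Agreement means no change. A unanimous alternative becomes the label for the whole bin, and a split means profiling all its members and deciding one by one. Blanks take the SGB that MetaPhlAn gives them, or drop out if it gives none.

Friday's figure will use these final identifiers, group suffixes included, and I will keep both original labels.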